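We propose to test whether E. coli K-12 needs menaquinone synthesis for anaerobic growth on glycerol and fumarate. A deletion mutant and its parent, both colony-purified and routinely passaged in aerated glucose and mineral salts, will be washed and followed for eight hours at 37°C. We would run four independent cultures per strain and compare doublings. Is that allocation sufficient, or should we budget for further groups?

A brief growth test after a medium switch made me consider whether the cells could live off earlier provisions. Broth-grown Listeria menaquinone mutants probably do so in macrophages, multiplying normally for hours despite looking deficient beforehand. There, limiting preculture and add-back groups are needed to interpret normal growth.

Such a reserve needs a source, however. Your mutant cannot make menaquinone, and glucose with mineral salts contains none. It grows in air using ubiquinone, and colony purification and passaging will have diluted away anything from an ancestral broth. It has no menaquinone to bring into the test.

I support the allocation without additional preculture groups. Run the four cultures per strain, calculate log2(final count/initial count) for each, and report the difference with its confidence interval.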